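Every proxy relies on some intermediate step, and an intervention can disturb that step alone.

Ecologists infer the decay of soil organic matter from the carbon dioxide it yields. Added sugar can reduce that yield, possibly because microbes switch fuels while continuing to digest the organic matter for its nitrogen.

Microscopists infer membrane injury inside immune cells from the arrival of the protein galectin-8. Rapidly mopping up calcium prevents its arrival without preventing injury. In both fields, a quieter proxy is easily mistaken for a quieter process.

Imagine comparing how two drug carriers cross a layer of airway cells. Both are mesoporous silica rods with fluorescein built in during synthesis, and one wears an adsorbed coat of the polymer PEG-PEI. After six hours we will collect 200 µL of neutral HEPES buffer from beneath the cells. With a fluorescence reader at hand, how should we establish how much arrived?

Here too an intervention lies close to the proxy, and could weaken it whatever the carriers do. The coat is our sugar or calcium trap, and the vulnerable step, physical this time, is the dye's emission. Raw readings would shortchange the coated carrier and might get the better design discarded.

PEG-PEI can darken such particles some 5- to 20-fold, contrary to what its positive charge suggests. Acidity around the dye is one possible reason. Compare the two stocks' brightness at equal silica concentration, then free the dye by rocking samples overnight in 1 M sodium hydroxide. Read them against each carrier's own dosing suspension, diluted and dissolved identically, remembering that trace signals may be escaped dye.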